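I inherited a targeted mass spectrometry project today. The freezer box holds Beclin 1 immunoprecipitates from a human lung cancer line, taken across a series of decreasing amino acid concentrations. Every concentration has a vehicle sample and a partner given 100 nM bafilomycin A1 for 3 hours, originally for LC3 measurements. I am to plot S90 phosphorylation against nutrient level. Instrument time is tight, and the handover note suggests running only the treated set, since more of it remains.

I need the vehicle set first. That much bafilomycin can drive S90 phosphorylation even in full medium, which could lift my baseline and flatten the curve. A mass spectrometer will not rescue me, because the extra phosphate is really there. I will normalize the phosphopeptide to total Beclin 1, then divide each vehicle value by the fully fed vehicle value. Evidence across cell lines is sparse, so I will also run the treated fed sample. If it is elevated, I will request N-acetylcysteine-pretreated cultures, where the rise should vanish if reactive oxygen species are responsible.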